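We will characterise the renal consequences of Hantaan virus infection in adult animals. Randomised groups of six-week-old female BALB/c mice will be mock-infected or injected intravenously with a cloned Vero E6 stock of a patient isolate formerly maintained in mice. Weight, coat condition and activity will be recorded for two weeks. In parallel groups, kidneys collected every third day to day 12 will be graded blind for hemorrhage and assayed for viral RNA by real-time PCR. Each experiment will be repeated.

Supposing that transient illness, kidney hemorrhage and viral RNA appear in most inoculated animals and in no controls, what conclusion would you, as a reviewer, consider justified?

My first question is whether something other than Hantaan virus in the inoculum could do this. A stock with a history in mice and Vero cells could carry a murine virus or mycoplasma, and mock infection would not control for it. However, a passenger would have to survive cloning and growth in monkey cells, remain at a pathogenic dose, and produce renal hemorrhage, a lesion characteristic of Hantaan disease in people. With viral RNA in the affected organ, that seems a remote alternative. Routine stock screening is worth reporting, but I would not make acceptance depend on further exclusion experiments.

I also wonder whether kidney RNA could simply reflect inoculum or trapped blood. That matters for claims about local replication, especially at day 3, although a rise over the time course would argue against leftover inoculum. It does not undermine the link between inoculation and injury.

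I would therefore accept that this Hantaan clone, given intravenously, causes transient illness with renal hemorrhage in six-week-old female BALB/c mice, providing a useful model of that feature of human disease. I would not extend the claim to renal failure, a particular mechanism of injury or natural exposure, since those were not examined.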